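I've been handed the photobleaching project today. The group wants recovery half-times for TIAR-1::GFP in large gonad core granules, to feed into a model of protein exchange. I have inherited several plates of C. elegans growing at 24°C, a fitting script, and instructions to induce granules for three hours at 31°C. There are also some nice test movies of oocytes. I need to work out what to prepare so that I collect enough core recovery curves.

Before I can fit anything, I need granules to bleach, and these plates will probably give me large core granules in under a tenth of the worms. I'll raise a new generation entirely at 20°C, where most should respond, and use a knock-in if the signal silences. Those movies offer no reassurance, since oocytes respond after warm growth too. Nor can I substitute oocyte granules, whose requirements differ. The evidence on rearing is slim, so I'll heat a plate from each temperature and count positive cores before starting any bleaching.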